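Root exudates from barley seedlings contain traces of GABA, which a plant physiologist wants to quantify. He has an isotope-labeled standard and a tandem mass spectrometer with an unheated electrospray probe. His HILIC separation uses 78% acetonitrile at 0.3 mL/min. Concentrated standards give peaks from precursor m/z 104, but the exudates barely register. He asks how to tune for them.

Ions leaving acetonitrile-rich droplets can emerge bare or carrying solvent. GABA's signal is therefore roughly T = P + A, with P at m/z 104 and the acetonitrile adduct A at 145. Writing R = P/A gives P = TR/(1 + R).

Without probe heating, more nebulizing gas or liquid flow can collapse R, so P can vanish while T rises. Stronger drying may not restore it.

This is unestablished for GABA, so scan both ions through the column. If A dominates despite strong drying, quantify its skeletal fragment against the labeled standard's adduct, validating at exudate concentrations.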